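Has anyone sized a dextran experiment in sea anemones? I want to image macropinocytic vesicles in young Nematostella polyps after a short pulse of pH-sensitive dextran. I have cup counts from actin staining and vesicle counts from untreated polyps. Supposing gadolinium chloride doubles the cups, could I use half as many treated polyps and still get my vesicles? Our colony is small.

Halving the group would count on vesicles you have not measured. In intact Hydra, gadolinium can markedly increase cups without detectably increasing vesicles labeled by a short pH-sensitive dextran pulse, for reasons still unknown. That is a risk to check in Nematostella, where the response may differ. Pulse a few treated and untreated polyps identically, wash them and count puncta over matched areas. For now, divide your vesicle target by the untreated yield per polyp and budget that many for each group. Use fewer only if the treated vesicle count is repeatably higher.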